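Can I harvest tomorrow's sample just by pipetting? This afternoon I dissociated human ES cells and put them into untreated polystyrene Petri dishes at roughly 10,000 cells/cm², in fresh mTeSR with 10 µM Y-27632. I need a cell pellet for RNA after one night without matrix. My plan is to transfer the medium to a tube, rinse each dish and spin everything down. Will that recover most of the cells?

Yes, it should. Pipetting leaves cells behind when sparse human ES cultures receive continuous Y-27632 in fibroblast-conditioned medium. In that combination they attach even to untreated polystyrene, and they grow apart because blocking ROCK loosens junctions that rely on myosin II.

You used mTeSR, in which they fail to attach to this plastic even with the inhibitor, probably because it lacks attachment factors that fibroblasts supply. Your cells will therefore be in the liquid. Pool the medium with a gentle rinse, centrifuge it and extract RNA from the pellet as planned.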